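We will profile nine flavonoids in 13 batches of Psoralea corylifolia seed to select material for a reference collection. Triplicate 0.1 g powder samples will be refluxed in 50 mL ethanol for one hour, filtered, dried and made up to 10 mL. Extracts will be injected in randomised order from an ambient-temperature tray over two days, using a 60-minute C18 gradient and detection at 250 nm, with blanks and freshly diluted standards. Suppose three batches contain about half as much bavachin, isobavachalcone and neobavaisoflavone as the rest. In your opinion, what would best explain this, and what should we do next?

Your standards are fresh while the extracts wait for up to two days, so any decay on the tray would not cancel in calibration. Isobavachalcone is the most plausible casualty, since chalcones can isomerise in light or cyclise. However, the loss would have to reach about 50% in three different flavonoid classes, which is very unlikely in neutral alcohol at room temperature. Randomisation would also scatter each batch's triplicates through the run, so decay would give a trend with injection time and poor agreement, instead of three consistently low batches. Reinjecting an early extract at the end will confirm this.

The batches may also differ in moisture or in how readily they extract. Moisture might shift the figures by roughly 5–10%, and similarly ground powder refluxed in such a large excess of ethanol is unlikely to retain half its flavonoids in only some batches. Any common calibration error cancels in the comparison.

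I would conclude that those three batches really contain less of these compounds. Origin, maturity, storage or processing could be responsible, although the chromatograms alone won't tell you which. Look at the other six flavonoids, since a general fall suggests poorer or diluted material, while a selective fall suggests a different chemical profile. Then check identity and supplier records, and confirm the values on fresh portions on a dry-weight basis. Choose your representative reference material from the other ten, keeping the three as labelled low-content examples if they prove authentic.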